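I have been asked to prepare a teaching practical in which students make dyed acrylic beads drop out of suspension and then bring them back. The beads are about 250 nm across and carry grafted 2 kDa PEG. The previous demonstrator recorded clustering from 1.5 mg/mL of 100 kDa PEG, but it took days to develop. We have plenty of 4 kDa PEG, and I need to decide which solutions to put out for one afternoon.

My instinct is to use a few times the old dose, but that would probably leave every tube milky. With PEG-grafted polystyrene, chains this short can need 40–50 times the mass concentration of 100 kDa PEG. Small coils may slip into the grafted layer, although that explanation is untested. My beads have a similar coat, so my first estimate is 1.5 × 40–50, or 60–75 mg/mL. That is already a mass concentration and needs no chain-length conversion.

The factor is thinly supported and my cores are acrylic, so I will use it only to choose a rehearsal range. I will make 300 mg/mL stock and try final concentrations of 0, 40, 60, 80, 100, 125 and 150 mg/mL, at the class bead concentration and about 20 °C. Then I will refine around the first positive tube, or extend upward if there is none.

I expect rapid separation and sediment without distinctive cluster shapes. I will time that, and check that dilution below onset redisperses the beads, before writing the handout.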